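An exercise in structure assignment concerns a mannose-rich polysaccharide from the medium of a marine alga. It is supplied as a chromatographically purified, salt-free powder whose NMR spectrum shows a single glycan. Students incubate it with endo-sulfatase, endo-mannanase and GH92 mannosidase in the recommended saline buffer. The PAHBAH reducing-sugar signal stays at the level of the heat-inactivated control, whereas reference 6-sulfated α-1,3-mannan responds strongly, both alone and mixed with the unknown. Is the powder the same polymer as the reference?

The results indicate that it is a different polymer, and the students can report that 6-sulfated α-1,3-mannan was not detected.

A negative digest is doubtful when the substrate is culture medium that has only been concentrated and desalted. Other secreted polymers remain in such material, and the enzymes can fail entirely until the mannan is enriched by anion exchange. This powder, however, is already a single purified glycan, so another column would serve no purpose. The response of the mixture confirms that the enzymes work in its presence. The readout is also suitable, because PAHBAH detects mannose-6-sulfate, the main product, without an additional sulfatase.

The analysis therefore proceeds normally. Subtract the heat-inactivated control, construct a calibration line from the digested reference, and state the detection limit alongside the result. The conclusion applies only to the structure these enzymes recognise. The powder may well be a mannan with other linkages or sulfate positions, which linkage analysis and fuller assignment of the NMR spectrum can establish.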